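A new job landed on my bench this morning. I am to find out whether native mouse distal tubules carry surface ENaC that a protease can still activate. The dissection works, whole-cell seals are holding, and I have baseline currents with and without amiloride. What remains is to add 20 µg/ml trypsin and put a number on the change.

When do I take the second measurement? I cannot count on a plateau, because the response tends to top out within 3–5 minutes and then decay. Late connecting tubule and early collecting duct currents also grow without enzyme. That calls for an early, fixed reading and a mock exchange in separate cells for each segment and genotype.

I'll cycle 4 µM amiloride every two minutes, checking that it washes out fully, and take ΔI as unblocked minus blocked current. Trypsin-free baths get 2 µg/ml soybean trypsin inhibitor. After baseline cycles at −3 and −1 minutes, trypsin enters both solutions at zero. My result for each treated cell is ΔI(+3)/ΔI(−1) minus the mean of that ratio in its controls.

Since this timing rests on one laboratory's experience, I'll confirm the peak in pilots before committing. I'll also record beyond five minutes, plot both groups together, and report absolute currents. A faint wild-type response is plausible, so I mustn't wait longer in the hope of improving it.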